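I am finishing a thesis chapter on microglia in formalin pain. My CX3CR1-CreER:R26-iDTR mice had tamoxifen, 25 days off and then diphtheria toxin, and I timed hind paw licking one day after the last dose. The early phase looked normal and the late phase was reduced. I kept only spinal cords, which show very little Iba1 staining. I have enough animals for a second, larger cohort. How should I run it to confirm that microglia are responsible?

Change the test day first. Your original cohort probably lacked dorsal root ganglion (DRG) macrophages as well as microglia. Time off after tamoxifen lets blood monocytes and paw skin macrophages escape ablation, but it does not rescue the DRG population, which can also promote pain. How much this inflated your effect is unknown. The normal early phase does not settle the matter, because macrophage depletion can also reduce only the late phase.

1. Give tamoxifen intraperitoneally at 150 mg/kg four times, at 48-hour intervals. Wait at least three weeks, then give toxin at 50 µg/kg twice, 48 hours apart. The second dose marks day 0.
2. Plan to inject formalin and score on day 3. DRG macrophages are still depleted on day 2 but regain their numbers a day later, whereas spinal microglia stay largely absent through day 4.
3. Before committing the cohort, verify this thinly supported timing in your colony. Harvest about six mice before toxin and six on each of days 2, 3 and 4. Count Iba1-positive cells in dorsal horn and lumbar DRG, plus F4/80-positive cells in paw skin.
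4. Calculate treated density divided by control density. Adopt the earliest day on which DRG and skin are close to one and the dorsal horn is still low.
5. Before formalin, make sure rotarod performance and baseline mechanical and thermal thresholds match those of toxin-treated controls.
6. Keep and stain cord, DRG and paw skin from the mice you score. This is your evidence for selectivity.

If you add intraperitoneal clodronate as a macrophage control, stain those ganglia too, since it can leave DRG macrophages intact. Your chapter should also state that brain microglia are lost and that newly returned macrophages may not work normally.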